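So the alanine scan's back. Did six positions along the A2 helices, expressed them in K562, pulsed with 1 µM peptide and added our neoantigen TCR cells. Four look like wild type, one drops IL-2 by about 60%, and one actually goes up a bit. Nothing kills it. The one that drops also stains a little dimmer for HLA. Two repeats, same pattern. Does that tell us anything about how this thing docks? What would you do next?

It tells you a little, but not the docking geometry. The 60% drop is a candidate contact, though lower HLA expression or poorer peptide binding could also explain it. The small increase may be noise or a slightly favourable change. The four neutral positions aren't excluded either, because 1 µM peptide is probably saturating and can hide substantial affinity losses.

I'd next titrate peptide from 1 pM to 10 µM on all six mutants and wild type, in three independent runs, comparing EC50 and maximum response. Sort for matched expression first, checking with both BB7.2 and W6/32 in case a mutation affects antibody binding. A reproducible shift of fivefold or more is worth pursuing. If you have another A2-restricted TCR, run it with its own peptide, since a normal response argues that the mutant HLA is intact.

Alongside that, scan the peptide's non-anchor positions and include the unmutated self peptide. A neoantigen TCR may depend heavily on the mutated residue while tolerating single helix changes.

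If the curves still overlap, extend the panel to whichever of R65, K66, Q72, E154, Q155 and T163 you haven't covered, remembering that K66A also affects peptide binding and can lower surface HLA. Charge reversals or double mutants can reveal what alanine misses. Include V152E too, which can abolish recognition where the usual hotspot mutations don't, though it may not for your TCR. Residue 152 borders the groove, so check peptide loading, and bear in mind that a loss could also reflect altered peptide conformation. Hits on both helices would give you a rough footprint, but an actual docking angle needs a structure.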